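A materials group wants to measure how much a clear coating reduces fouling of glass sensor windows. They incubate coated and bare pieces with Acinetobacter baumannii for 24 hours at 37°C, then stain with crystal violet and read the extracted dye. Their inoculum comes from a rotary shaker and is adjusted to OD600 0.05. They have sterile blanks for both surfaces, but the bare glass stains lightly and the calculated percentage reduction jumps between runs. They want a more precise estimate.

Grow the starter without shaking, for about 24 hours at 37°C, then mix and dilute it directly to OD600 0.05. The reason follows from how the percentage arises.

Each reading combines dye held by biofilm, background dye and error. Subtracting the matching blanks leaves B for bare glass and C for coated glass, so the fractional reduction is R = 1 − C/B. If each has an independent error of size s, the error in R is roughly (s/B) × √(1 + (C/B)²). For fixed s and R, doubling B halves that error.

B depends on both the amount of inoculum and its condition. Adjusting OD controls only the amount. Cells from a static starter go on to form much more biofilm on glass than shaken cells, so leaving the starter still enlarges the denominator.

Scatter may also grow, and the gain is uncertain. Measure both using at least three independent, equally aged starters per condition. The benefit is not established on coatings, so inoculate both surfaces from the same starters and report R for that starter condition.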